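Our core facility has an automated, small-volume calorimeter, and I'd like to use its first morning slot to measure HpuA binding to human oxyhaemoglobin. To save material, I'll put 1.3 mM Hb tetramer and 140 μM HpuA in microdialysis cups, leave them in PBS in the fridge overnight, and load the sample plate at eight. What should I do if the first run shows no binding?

Most people would reload with fresh Hb, but that cannot rescue damaged HpuA. Overnight dialysis without reductant, even refrigerated, can abolish binding between concentrated human Hb and one HpuA version, and which protein suffers is unresolved. A smaller instrument doesn't remove that risk. Experience, rather than any written-up parallel test, favours dialysing both in PBS plus 1 mM β-mercaptoethanol, so do that from the outset. Reserve a well for an Hb-into-dialysate blank and subtract it. If unprotected samples show nothing, replace both and redo the dialysis with reductant.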